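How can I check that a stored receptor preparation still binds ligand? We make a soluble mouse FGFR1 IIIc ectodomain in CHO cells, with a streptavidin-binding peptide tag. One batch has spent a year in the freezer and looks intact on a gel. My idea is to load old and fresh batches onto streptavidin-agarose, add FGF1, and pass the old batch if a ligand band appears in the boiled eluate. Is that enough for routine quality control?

That test could pass a completely inactive batch, because FGF1 can bind tightly to the streptavidin-agarose and come off when you boil it. Try FGF2 first. It is the more basic protein, but net charge does not reliably predict sticking to these beads.

Set up three tubes with the same amount of resin, carrying fresh ectodomain, old ectodomain or nothing. Put 5 µg FGF2 in all three and leave them mixing for an hour at 4°C. Wash with 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, then with PBS. Elute in Laemmli buffer and blot for FGF2 and the ectodomain.

Take the third tube's ligand signal away from each of the others, and divide what remains by the ectodomain recovered. Include lower doses before declaring the batches equivalent.

This recipe comes from limited work with lysates, so validate it for your protein by confirming that the fresh batch stands well above the empty tube.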